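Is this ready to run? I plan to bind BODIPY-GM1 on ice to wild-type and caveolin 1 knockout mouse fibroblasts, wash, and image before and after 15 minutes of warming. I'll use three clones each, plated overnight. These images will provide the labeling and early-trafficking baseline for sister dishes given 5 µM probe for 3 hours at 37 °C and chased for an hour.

Best answer: Comparing mutants under easy conditions can conceal a defect that takes a challenge to reveal. Normal and defective Aspergillus both lack resting bodies on plain agar, for example, until detergent in a suitable medium induces them in the normal strain. Cells without caveolae can similarly look fine after a short pulse and missort only after prolonged loading.

But the error requires resting your sorting verdict on the pulse. Yours is a baseline, which is the right job for brief labeling, and the genotypes should match. Laboratories differ on the later defect, and your sister dishes already check for it. Run it as written.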